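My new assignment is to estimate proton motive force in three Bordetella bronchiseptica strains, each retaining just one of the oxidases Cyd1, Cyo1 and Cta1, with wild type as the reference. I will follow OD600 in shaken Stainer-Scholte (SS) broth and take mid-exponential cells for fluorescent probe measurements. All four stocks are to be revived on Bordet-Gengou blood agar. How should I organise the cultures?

Most people would pick straight from the blood plates into broth. That can leave the Cta1-only flask without growth, inviting the false conclusion that Cta1 cannot keep cells energised. Coming from SS agar, the same strain grows and settles into a nearly wild-type rate.

I will allow it at least 72 hours on blood agar at 37°C, restreak on SS agar, and inoculate supplemented broth from the resulting colonies. I also want the probe signals to come from cells with matching histories, so all four strains will go through SS agar.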